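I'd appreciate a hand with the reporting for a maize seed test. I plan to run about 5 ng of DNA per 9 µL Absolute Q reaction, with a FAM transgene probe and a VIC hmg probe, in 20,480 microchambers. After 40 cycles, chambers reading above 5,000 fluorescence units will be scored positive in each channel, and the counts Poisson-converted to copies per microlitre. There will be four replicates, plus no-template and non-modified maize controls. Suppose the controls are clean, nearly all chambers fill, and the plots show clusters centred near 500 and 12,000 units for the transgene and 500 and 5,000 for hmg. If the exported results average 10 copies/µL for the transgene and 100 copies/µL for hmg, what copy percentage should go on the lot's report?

Consider what happens to one hmg molecule. It is loaded into a chamber, usually alone, melts, and is copied cycle after cycle while the polymerase cleaves VIC probe. By cycle 40, its chamber glows at around 5,000 units, well clear of the empty ones at 500. It has amplified successfully, but the cutoff is also 5,000, so it has only about an even chance of being counted. A transgene molecule makes the same journey, finishes near 12,000 and is almost always counted. Clean controls and good filling do not protect against this loss.

Could the difference in dye brightness itself alter the copy number? Dimness would have to merge occupied chambers with empty ones to make them uncountable, and a tenfold separation is ample. The hmg signal is all there, and brightness matters here only because the threshold runs through the middle of the positive cluster.

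That misplacement is large enough to change the report. At this low occupancy, the Poisson conversion is nearly linear, so missing half the positives means that the true hmg concentration is roughly 200 copies/µL. Your input agrees: 5 ng at roughly 2.6 pg per haploid genome gives about 210 copies/µL in 9 µL.

Please don't report the 10% implied by the export. Reset the VIC threshold in the gap between the clusters, around 2,500 units, apply it to samples and controls, and recalculate from the existing data. Expect a transgene-to-hmg copy percentage of about 5%, and put the reanalysed value on the report.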